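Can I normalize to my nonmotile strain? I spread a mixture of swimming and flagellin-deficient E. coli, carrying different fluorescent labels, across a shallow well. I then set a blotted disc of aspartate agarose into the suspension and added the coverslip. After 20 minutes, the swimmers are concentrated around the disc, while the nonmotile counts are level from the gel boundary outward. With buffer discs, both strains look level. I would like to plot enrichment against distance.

Yes, the ordinary ratio is fine here.

Nonmotile cells make a poor reference when a suspension is loaded around a plug that has already set in the chamber. That can leave an empty band beside the gel, probably a stagnant layer of liquid that only swimmers cross quickly. Dividing by the nearly zero counts there exaggerates attraction, and a swimming, non-responding baseline is needed.

Your cells, however, were in place before the disc arrived, so they did not have to cross anything to reach it. Your level nonmotile profile, running right up to the gel, agrees with that.

Count each strain in bands about 10 µm wide, measured from the edge of the disc. Divide each profile by its own distant plateau, then divide the swimmer value by the nonmotile value in each band. A result above one means enrichment. Average opposite sides of each disc, treat separate discs as your replicates, and plot the buffer discs from the same time point alongside.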